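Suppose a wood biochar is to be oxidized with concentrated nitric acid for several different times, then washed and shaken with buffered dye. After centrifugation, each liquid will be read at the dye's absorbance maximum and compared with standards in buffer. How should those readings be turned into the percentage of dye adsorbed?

Convert absorbance to uptake only after showing that the dye keeps its normal spectrum in liquid that has touched the biochar.

Each reading is A = εlc + B, where ε is absorptivity, l is path length, c is concentration and B is background. Standards supply ε for clean buffer. Nitric-oxidized biochar can brown the liquid despite washing, which raises B and understates uptake. It can also move some dyes' bands to longer wavelengths, which lowers ε at the chosen wavelength and overstates uptake. Subtracting a blank removes B but leaves ε wrong.

Testing ε requires a known c. Shake each biochar in dye-free buffer under assay conditions, centrifuge and confirm the pH. Add known dye to part of the liquid, keeping the rest as the blank. Overlay blank-subtracted spectra of this mixture and the test supernatant on dye in buffer.

If all measurable bands match in position and shape and the added dye reads correctly, report 100 × (ci − cf)/ci, using the initial and blank-corrected final concentrations. Otherwise, leave that material without a percentage or rank.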